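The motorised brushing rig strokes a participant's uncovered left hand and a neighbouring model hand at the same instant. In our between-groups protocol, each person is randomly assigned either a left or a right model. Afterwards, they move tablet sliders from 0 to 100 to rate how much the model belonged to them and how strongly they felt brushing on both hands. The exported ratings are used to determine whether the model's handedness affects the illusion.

Most people would first compare the groups' overall slider averages, but this can conceal a real effect.

1. Score belonging and touch separately, because an opposite-sided model can lose ownership while touch on both hands stays about as strong.
2. Compare the groups on belonging alone with Welch's t-test, since each person saw only one model. Adding touch would dilute this contrast.
3. Report the touch difference separately with its confidence interval, because evidence for its stability is limited.
4. Retain participants who report strong touch with the right model, since that sensation does not establish ownership or a faulty control.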